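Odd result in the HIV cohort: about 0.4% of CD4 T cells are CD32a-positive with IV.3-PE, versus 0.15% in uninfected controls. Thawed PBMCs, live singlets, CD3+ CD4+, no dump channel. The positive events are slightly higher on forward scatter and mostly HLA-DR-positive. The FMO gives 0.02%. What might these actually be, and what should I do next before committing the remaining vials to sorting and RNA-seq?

My best bet is T cells stuck to monocytes or their fragments, which would explain the CD32a, HLA-DR and higher scatter together. Such conjugates can pass singlet gates and increase with immune activation. Your FMO cannot exclude them, because the staining is real.

B cell conjugates are another known trap in HIV studies, and also fit, because IV.3 at saturating concentrations can bind their CD32b. Next come T cells that have acquired myeloid membrane by trogocytosis, then activated T cells carrying platelets. Endogenous expression is possible, but I would hold off sorting.

Thaw one or two vials per group with DNase, wash, then stain in buffer containing 2 mM EDTA and filter. Add CD14, CD19 and CD41, ideally in separate channels so you can identify the passenger, and tighten singlets using both forward and side scatter width. IV.3's cross-reactivity varies between labs, so check your CD19-positive cells. If they stain, preblock CD32b with unlabelled aglycosylated 2B6 in every IV.3 tube, including the sort. Collect around 500,000 CD4 T cells, giving 750 to 2,000 positives before exclusions.

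Then examine those events by imaging cytometry, or sort a few hundred for microscopy. An attached cell means a conjugate, patches suggest acquired membrane or platelets, and an even rim is more consistent with expression.

If a clean population survives, pilot a double sort with qPCR for FCGR2A, LYZ, MS4A1 and PPBP, alongside CD32a-negative cells matched for HLA-DR. Proceed if FCGR2A appears without the other lineage transcripts. Otherwise, bulk RNA-seq would probably just report the passengers.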